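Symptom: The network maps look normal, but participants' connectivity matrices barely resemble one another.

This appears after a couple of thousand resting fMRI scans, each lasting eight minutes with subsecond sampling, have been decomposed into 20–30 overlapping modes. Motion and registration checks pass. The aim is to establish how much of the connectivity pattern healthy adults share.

Likely cause: Each broad mode merges temporally different subcomponents, generating false edges that vary by participant.

Remedy: Refit with stochastic PROFUMO at 100–150 modes. Keep both the broad networks and the added subcomponent modes, then recompute regularised partial correlations. These should be sparser and considerably more alike, without longer scans.

Verification: Count non-empty, non-artefactual modes at group and subject level. Classic PROFUMO can collapse to roughly 40. Changing version may be insufficient, so use modest, uniform smoothing and omit subject-level SVD reduction. Recheck agreement without the group prior, which may inflate it.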